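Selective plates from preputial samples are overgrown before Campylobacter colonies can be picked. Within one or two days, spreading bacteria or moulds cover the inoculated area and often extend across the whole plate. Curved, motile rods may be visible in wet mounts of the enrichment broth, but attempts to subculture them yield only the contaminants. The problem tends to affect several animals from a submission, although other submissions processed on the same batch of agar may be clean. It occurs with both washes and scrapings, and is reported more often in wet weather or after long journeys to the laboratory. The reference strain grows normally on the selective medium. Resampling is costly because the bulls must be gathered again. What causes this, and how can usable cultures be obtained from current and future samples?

The likeliest cause is soil and faecal flora, such as Proteus, Pseudomonas and moulds, entering at collection and multiplying in transit. Clean submissions on the same agar argue against a bad batch.

For current samples, use passive filtration. Lay a 0.65 µm cellulose acetate membrane on blood agar, add 100 to 200 µl of broth, leave for 30 to 45 minutes and remove it. Motile campylobacters pass through while most contaminants stay behind. Incubate microaerobically at 37°C for up to seven days, checking from day two, and filter onto selective agar too. If contaminants get through, try 0.45 µm, accepting lower recovery.

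Freeze some broth first for C. fetus PCR, which is your fallback before regathering. The curved rods could be harmless C. sputorum.

For future submissions:

- Clip and dry-wipe the preputial opening, use a guarded device, and avoid muddy yards.
- Inoculate transport enrichment medium, such as Lander's, on the spot and deliver within 24 hours, protected from heat and cold.
- Add an antifungal, such as cycloheximide at 50 to 100 mg/l, and dry plates well to limit swarming.
- Filter routinely after wet weather or delays, and collect a PCR aliquot from every bull.

Report overgrown cultures as inconclusive, never negative.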